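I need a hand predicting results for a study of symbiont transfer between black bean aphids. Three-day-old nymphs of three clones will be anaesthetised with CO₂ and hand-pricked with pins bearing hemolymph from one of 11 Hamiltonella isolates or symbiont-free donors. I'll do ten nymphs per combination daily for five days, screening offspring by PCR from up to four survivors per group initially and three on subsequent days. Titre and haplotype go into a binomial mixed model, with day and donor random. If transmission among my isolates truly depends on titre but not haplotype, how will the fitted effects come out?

I'll begin with the numbers. Three clones and twelve donor treatments mean 360 stabs a day, or 1,800 overall. Screening up to 16 recipients per combination gives at most 528 from infected donors, or 48 per isolate.

I wonder whether rougher stabbing on the first day could distort things. That day supplies about a quarter of the screened recipients, but I need only four survivors from ten, so mortality must exceed roughly 60% before a typical group runs short. Deaths reduce the available sample without being scored as failed transmissions. Every combination also appears every day, so the day effect absorbs a general change in technique. Even a 20-point drop in success that day would lower the overall rate by only about five points. To create a haplotype effect, the injury would have to act selectively by isolate, and I see no reason for that.

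Could the dose saturate? A pin carries very roughly a nanolitre, and only some enters the nymph, so dose should scale with donor titre, with plenty of scatter. Success could level off at high titres, but the stated dependence means that the isolates are not all at that ceiling. If titre clusters by haplotype, having only eleven isolates will widen the uncertainty on both terms, though it won't systematically transfer the effect to haplotype.

I therefore expect a positive titre coefficient, with haplotype contrasts scattered around zero and probably nonsignificant once titre is included. Raw rates may still differ among haplotypes that differ in titre, and any first-day roughness should appear mainly as lower survival and some day variance.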